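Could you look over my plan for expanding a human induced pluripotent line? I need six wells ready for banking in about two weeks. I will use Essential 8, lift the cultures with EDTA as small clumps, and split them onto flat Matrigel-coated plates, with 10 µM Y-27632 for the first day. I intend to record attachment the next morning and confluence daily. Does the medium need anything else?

Your medium is suitable as it stands. Extra support becomes an issue when single human pluripotent cells are embedded sparsely in Matrigel with Essential 8 and IWP2. There they die despite Y-27632, and 1% human serum albumin is the default addition, although results differ between labs and anyone using it should compare day-5 colonies with and without it.

You are transferring clumps onto a coated surface, so no isolated cell has to survive inside a gel. The usual routine applies:

1. Passage at about 70–80% confluence, while the colonies are still compact and undifferentiated.
2. Treat with EDTA until the colonies loosen, then rinse them off gently so that the clumps stay intact.
3. Plate at your customary split ratio in Essential 8 with 10 µM Y-27632.
4. Record attachment the next morning, remove the inhibitor after about a day, and feed daily.
5. Repeat until you have six healthy wells, and freeze them while they are still actively growing.

Go ahead with the expansion as planned, without adding albumin or CloneR.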